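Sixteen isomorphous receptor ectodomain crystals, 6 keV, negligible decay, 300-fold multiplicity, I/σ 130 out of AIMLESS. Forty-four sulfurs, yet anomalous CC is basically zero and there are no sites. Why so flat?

My best bet is that the signal is being lost in scaling or merging. Sulfur's f″ is about 0.95 electrons at 6 keV, giving Bijvoet differences of 1 to 2%, which residual scaling errors can bury at any multiplicity. Give all sixteen unmerged datasets to phenix.scale_and_merge, keeping Friedel mates separate. It scales locally and weights datasets to preserve anomalous differences. If sweep lengths vary widely, lower minimum_datafile_fraction to about 0.05 to retain short ones.

This may not help, so compare CCanom by shell for both merges, because noisy outer shells can bury a good low resolution value. Don't reject crystals just because their own CCanom is near zero, which is normal with signal this weak.

If it stays flat even at 6 Å, add crystals one at a time, best first. Signal that falls on merging suggests inconsistent indexing, which matching cells won't reveal. If your symmetry allows alternatives, reindex against one reference in POINTLESS. Check for twinning and overassigned symmetry too.

If signal never builds, reprocess with FRIEDEL'S_LAW=FALSE in XDS and confirm the wavelength in the headers. Then suspect absorption, since repeating one orientation inflates I/σ without averaging out systematic error. An ISa below about 20 would fit. Use secondary beam corrections, and drop sweeps only if that clearly improves the signal.

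Once signal appears, run 10,000 SHELXD trials, starting where d″/σ in SHELXC falls to about 1.3, then trying 3.5 to 5 Å, treating each disulfide as one site. Even a weak AlphaFold replacement solution can locate sulfurs in an anomalous difference map and start MR-SAD.

If you must recollect, use several orientations, minimal surrounding liquor and a helium path, or try an iodide soak.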